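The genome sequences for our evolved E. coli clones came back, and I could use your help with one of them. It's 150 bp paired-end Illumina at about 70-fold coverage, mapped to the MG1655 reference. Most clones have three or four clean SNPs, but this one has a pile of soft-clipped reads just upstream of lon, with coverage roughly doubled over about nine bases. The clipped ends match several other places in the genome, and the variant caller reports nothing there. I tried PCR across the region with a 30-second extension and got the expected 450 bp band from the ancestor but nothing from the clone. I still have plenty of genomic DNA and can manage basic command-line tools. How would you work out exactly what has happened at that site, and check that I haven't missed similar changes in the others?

This is almost certainly an insertion sequence. The doubled nine bases are the target site duplication, the clipped ends match its other copies, and SNP callers routinely miss such events. My bet is IS186, which has a known hotspot in the lon promoter, although IS1 also typically makes nine-base duplications.

Open the site in IGV with soft clips shown, and BLAST the clipped sequence from each side against ISfinder or MG1655. The two sides should match opposite ends of one element, giving you its identity and orientation.

Your PCR probably failed because the extension was too short. Repeat it with 3 minutes, alongside the ancestor, expecting about 1.8 kb for IS186 or 1.2 kb for IS1, and Sanger sequence from both ends. If it still fails, pair each flanking primer with an outward-facing IS primer. Should the junctions disagree, use long reads to check for a rearrangement.

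Then run breseq on every clone and the ancestor, using the annotated MG1655 GenBank file. It reports IS insertions and deletions as well as SNPs. Compare the results with gdtools COMPARE, discount anything in the ancestor, and inspect the unassigned junction and missing coverage evidence, where unresolved events end up.

It's also worth streaking this clone at 30°C, since reduced Lon stabilises RcsA and often makes colonies mucoid.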